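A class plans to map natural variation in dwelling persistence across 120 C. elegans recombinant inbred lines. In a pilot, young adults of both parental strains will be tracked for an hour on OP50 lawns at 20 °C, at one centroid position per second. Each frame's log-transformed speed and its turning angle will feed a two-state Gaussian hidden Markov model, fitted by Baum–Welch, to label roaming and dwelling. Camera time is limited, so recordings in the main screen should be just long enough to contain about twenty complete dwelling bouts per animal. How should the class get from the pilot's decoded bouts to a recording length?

The natural calculation multiplies the mean time from one dwelling onset to the next by about twenty-one, allowing for incomplete bouts at the ends. Roaming time must be included, and the slower-cycling parent should set the length. All of this depends on what a decoded bout represents.

The model registers a switch whenever speed and turning angle fit the other Gaussian well enough to outweigh the transition penalty. Real changes between roaming and dwelling do this, but so do events lasting seconds. Dwelling worms pause, reverse and make short forward movements, and roaming worms briefly slow or turn. Near rest, centroid jitter makes turning angles almost random, while the logarithm magnifies tiny differences in speed. The two fitted states could even be moving and paused.

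The transition penalty might seem to suppress such flicker, but Baum–Welch learns it from the same data. The model also treats frames as independent given the state, so a few correlated seconds of movement count as repeated evidence for a switch. Dwelling bouts lasting minutes can thus be split into many fragments, even when the overall fraction of time spent dwelling looks sensible. More pilot animals would only make the biased estimate more precise.

The consequence is large. If, for illustration, decoded cycles lasted thirty seconds and real cycles five minutes, the calculation would prescribe about ten minutes where 105 were needed. The screen would then capture about two real bouts per animal and could end up mapping pause frequency.

Using the decoded bouts directly therefore carries a serious risk of recordings that are much too short. The class should first refit on speed and turning averaged over roughly ten-second windows, and confirm against a few hand-scored tracks from each parent that sustained bouts remain intact. Cycle time can then be estimated as total tracked time divided by the number of dwelling onsets, which retains the time in unfinished bouts. The recording length should be about twenty-one such cycles for the slower parent, even if that exceeds the pilot's hour.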